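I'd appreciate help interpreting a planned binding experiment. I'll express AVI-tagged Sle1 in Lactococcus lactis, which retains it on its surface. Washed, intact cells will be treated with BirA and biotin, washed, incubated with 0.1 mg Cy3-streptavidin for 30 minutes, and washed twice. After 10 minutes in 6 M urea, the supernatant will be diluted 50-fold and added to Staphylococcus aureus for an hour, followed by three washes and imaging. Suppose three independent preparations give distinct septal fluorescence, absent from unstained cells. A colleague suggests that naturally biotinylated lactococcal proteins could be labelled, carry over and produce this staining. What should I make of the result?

The colleague's explanation requires native biotinylated proteins to meet streptavidin, survive into the extract and then bind the staphylococcal septum. Lactococcus does contain such proteins, notably the biotin carrier subunit of acetyl-CoA carboxylase and pyruvate carboxylase. However, they are cytoplasmic, and streptavidin cannot cross an intact membrane. Added BirA is highly selective for its acceptor sequence, so it should not appreciably label other surface proteins.

A few damaged cells could expose some native biotin, and urea might release more protein, but by then most free streptavidin has been washed away. More decisively, these metabolic enzymes have no known affinity for septal wall. To explain the images, a trace contaminant would have to bind selectively enough to remain concentrated there through three washes. Sle1, by contrast, is accessible during labelling and carries LysM domains that bind peptidoglycan, with the septum being its normal site of action.

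Residual free Cy3-streptavidin is another possibility that unstained cells do not test. After two washes and a 50-fold dilution, however, little should remain, and nonspecific sticking would more likely give faint general staining or irregular specks than a reproducible septal pattern.

The result is therefore best read as binding of labelled Sle1 to the septal region of S. aureus. The dilution leaves only 0.12 M urea, which is compatible with LysM binding. An identically processed extract from lactococci lacking the construct would document the background and should show no septal signal, but carryover of native biotinylated proteins is an unlikely explanation.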